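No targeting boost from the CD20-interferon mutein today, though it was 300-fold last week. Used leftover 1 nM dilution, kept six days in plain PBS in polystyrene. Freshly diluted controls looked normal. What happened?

Your fusion most likely stuck to the polystyrene. At 1 nM, an antibody-sized protein is only about 0.2 micrograms per mL, and without carrier, the walls can take much of that over six days. The real dose would then be far below the nominal one, making the targeting advantage seem to vanish against freshly diluted controls.

Discard the leftover and repeat from concentrated stock. Dilute both targeted and untargeted proteins on the day, in complete medium or PBS with 0.1% BSA, using low-binding polypropylene. If you want confirmation, save enough of the old dilution to run alongside. Recovery with fresh material pins the problem on storage, and last week's result stands.

If the fresh dilution also fails, thaw an untouched aliquot and check CD20 expression and fusion binding by flow. Low CD20 calls for a new vial of cells. Normal CD20 with poor fusion activity points to the stock, so look for clipping by SDS-PAGE and aggregation by size exclusion. A cleaved linker can remove targeting while leaving both halves functional.

For storage, keep single-use aliquots at minus 80 degrees Celsius, ideally at 0.5 mg/mL or above. Adding BSA to the old tube now won't reliably recover what was lost.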